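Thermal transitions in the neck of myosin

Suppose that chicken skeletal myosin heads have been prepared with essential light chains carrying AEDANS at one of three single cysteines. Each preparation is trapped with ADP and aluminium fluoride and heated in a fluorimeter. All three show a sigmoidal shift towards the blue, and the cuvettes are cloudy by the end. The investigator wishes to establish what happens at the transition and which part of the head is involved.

A released subunit still provides an environment for its dye. AEDANS can emit about 5 nm further to the blue on a free light chain than on a bound one, so a blue step need not mean burial, even in a cloudy sample.

The essential measurement is therefore to record free and bound spectra for each labelled chain before heating. Their difference shows what release would look like. Evidence for the direction is limited, so check every site. If the spectra match, release alone cannot explain the step. Then proceed as follows.

1. Excite at 365 nm and calculate the intensity ratio L = I450/I535. Normalize it and fit P(T) = 1 − 1/[1 + exp((T − T0.5)/d)], where T0.5 is the midpoint and d is the width.

2. Heat each free chain alone. A flat L suggests that the step requires the complex.

3. Compare sites near and far from the interface of interest. Similar transitions favour wholesale unfolding or release over loss of one contact.

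4. Repeat with an equal mass of αB-crystallin. If aggregation is delayed but the step stays put, aggregation is an unlikely cause.

5. Withdraw aliquots during heating, cool them, spin at 140,000 g for 20 minutes and run the supernatants on gels. Look for light chain remaining soluble after the heavy chain has pelleted. Expect only about half, since aggregates may trap the rest.

6. Assign domains by calorimetry and by tryptophan fluorescence (I320/I365), which follows the motor domain. Omit the crystallin, which contains tryptophan. Denaturation is irreversible, so use one heating rate throughout, such as 1°C/min. With this nucleotide analogue, expect the dye step near the first calorimetric transition, several degrees below motor-domain melting.

If the checks agree, report probable light chain dissociation accompanying regulatory-domain unfolding. They do not show which comes first, and pelleting cannot time release precisely. The dye can also miss transitions, notably without nucleotide.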